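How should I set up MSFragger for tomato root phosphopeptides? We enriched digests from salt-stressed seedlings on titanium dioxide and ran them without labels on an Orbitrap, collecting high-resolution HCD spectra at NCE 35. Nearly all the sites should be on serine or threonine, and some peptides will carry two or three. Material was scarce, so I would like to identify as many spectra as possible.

Best answer: Take phosphate out of the variable modifications and search it only in labile mode. Enter mass offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, enable delta mass localization, and set the fragment remainder to −18.01056.

At your energy most phosphates fall off, so a summed offset identifies even triply phosphorylated peptides. Keeping the variable modification alongside the offsets adds many candidates but little evidence. Expect roughly 15% more matches without it, though the margin may differ in tomato. Assign sites afterward with PTMProphet in lability mode.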